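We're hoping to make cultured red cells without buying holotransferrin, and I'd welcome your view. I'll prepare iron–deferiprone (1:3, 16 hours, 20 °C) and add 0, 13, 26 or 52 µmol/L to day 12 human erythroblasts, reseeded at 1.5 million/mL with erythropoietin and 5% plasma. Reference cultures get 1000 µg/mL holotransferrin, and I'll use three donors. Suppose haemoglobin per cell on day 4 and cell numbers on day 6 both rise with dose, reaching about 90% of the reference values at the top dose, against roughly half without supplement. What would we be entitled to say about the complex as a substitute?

I'll begin with the iron budget. The reference supplies roughly 25 µmol/L of transferrin-bound iron, so the top dose provides about twice that. A red cell needs roughly 2 fmol, making demand around 3–12 µmol/L with up to fourfold expansion. Plasma at 5% supplies only about 1 µmol/L, so iron limitation and rescue both make sense.

Could the top dose be toxic? Loosely bound iron can cause oxidative damage, but three deferiprone molecules fully coordinate ferric iron and restrain that chemistry. Substantial toxicity should flatten or reverse the yield curve. Here, numbers and haemoglobin both keep rising, so any harm is too small to mask the benefit, although it might contribute to the last 10%.

I also notice that the plasma contributes roughly 100–150 µg/mL of transferrin. The complex probably reloads this as the cells recycle it. That matters for a claim of transferrin-free culture, but your aim is to avoid buying the supplement, and the unsupplemented control contains the same plasma.

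I would say that 52 µmol/L iron–deferiprone largely replaces added holotransferrin from day 12 in medium containing 5% plasma, giving about 90% of reference haemoglobin content and yield, or roughly 80% of total haemoglobin output if both hold at harvest. That is a useful substitution. I would not extend it to plasma-free medium or earlier expansion, and I would compare enucleation and deformability before calling the finished cells equivalent.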